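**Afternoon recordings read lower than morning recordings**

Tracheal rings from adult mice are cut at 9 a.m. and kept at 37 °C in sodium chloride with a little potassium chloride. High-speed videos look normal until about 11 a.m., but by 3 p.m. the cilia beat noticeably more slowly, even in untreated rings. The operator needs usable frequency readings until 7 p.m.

Add glucose from dissection onward, because the two salts alone preserve normal beating for only about two hours. Use 150 mM NaCl, 4.15 mM KCl and 10 mM D-glucose at 37.5 °C. This sustains frequency in fresh mouse trachea for twelve hours without added calcium, magnesium or buffer.

Expect the readings to rise by roughly a third instead of staying level, so compare each treated ring with an untreated ring from the same mouse at the same hour. Supporting evidence is limited, so confirm frequency, flow, viability and pH in a full-day pilot.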